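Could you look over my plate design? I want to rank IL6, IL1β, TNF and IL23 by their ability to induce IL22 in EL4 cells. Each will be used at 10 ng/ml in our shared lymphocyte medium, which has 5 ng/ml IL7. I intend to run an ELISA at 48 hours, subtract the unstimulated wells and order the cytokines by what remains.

Run the whole panel on washed cells with and without IL7. In EL4, IL7 increases IL6-induced IL22 while producing none by itself. Your unstimulated wells would look clean, yet IL6's score would include help that could move it up the ranking.

Give each medium its own vehicle wells and a 50 ng/ml IL6 positive control. Confirm that the IL7-free cells stay healthy and respond to that control. At 24 and 48 hours, take viable counts and read IL22 against ELISA standards. Using IL22 per viable cell, compare cytokine minus vehicle with the combination minus IL7 alone. Do this for all four candidates, which will also show whether the other three are affected.

Why would a survival factor do this? The mechanism isn't pinned down. It goes beyond keeping the cells alive, since EL4 cells grow without IL7, but whether extra cells account for some of the rise is unresolved. Base your ranking on the IL7-free wells, and report a second ranking with IL7 if the per-cell effects differ.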